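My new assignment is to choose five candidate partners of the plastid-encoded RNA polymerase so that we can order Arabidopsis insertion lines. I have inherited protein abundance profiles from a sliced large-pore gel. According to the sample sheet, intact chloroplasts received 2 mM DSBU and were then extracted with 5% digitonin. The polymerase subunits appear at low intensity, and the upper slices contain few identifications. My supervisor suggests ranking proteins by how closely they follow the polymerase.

Before ranking anything, I need to ask what reached the gel. Digitonin extracts DSBU-treated chloroplasts poorly, so these profiles probably describe a small soluble remnant. I could spend months on mutants chosen from noise. Repeating with dodecyl maltoside would still miss most material above 2 MDa.

I will request fresh chloroplasts, cross-linked with 1 mM DSBU for two hours and extracted in 1% SDS for 20 minutes, both at room temperature. Covalently joined partners will stay together. After clearing for two minutes at 20,000 × g, I will run the large-pore gel with 0.1% SDS in the cathode buffer and no Coomassie anywhere, including a control without DSBU.

The evidence for this approach is narrow, so I will verify recovery from summed iBAQ and cross-link counts per slice. I will locate the polymerase by its clustered subunits, since in SDS it can migrate far above its usual position near 1 MDa. Only then will I pick five comigrating proteins, favouring those with interprotein links to it without ruling out the others.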